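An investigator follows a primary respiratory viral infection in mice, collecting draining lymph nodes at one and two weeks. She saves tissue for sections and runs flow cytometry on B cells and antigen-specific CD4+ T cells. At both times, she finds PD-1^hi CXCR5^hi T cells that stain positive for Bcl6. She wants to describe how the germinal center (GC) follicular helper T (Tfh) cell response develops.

The same PD-1^hi CXCR5^hi gate can contain cells with intermediate Bcl6 before GCs arise and cells with far more Bcl6 after GCs mature.

**Question 1. Why can't she label both samples GC-Tfh straight away?**

Both stages exceed naive Bcl6 levels, so both pass a positivity threshold. Her first harvest may precede GCs altogether, as it typically would in influenza.

**Question 2. What would justify the label?**

She needs evidence of GCs from GC B cell counts and GL7+ IgD-negative tissue areas. She also needs Bcl6 clearly above that of PD-1/CXCR5-intermediate cells. Using unchanged gates and Bcl6 mean fluorescence intensities, she calculates (high − naive) / (intermediate − naive) and reports it with the raw values. A result near 1 indicates intermediate expression. A result well above 1, with GCs present, supports GC-Tfh identity.

**Question 3. What should she predict between harvests?**

If GCs mature in that interval, Bcl6 should rise substantially within the gate, because B cell-dependent differentiation takes it beyond the priming level. Laboratories disagree on how general this is, so she should measure the fold change in her own model.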